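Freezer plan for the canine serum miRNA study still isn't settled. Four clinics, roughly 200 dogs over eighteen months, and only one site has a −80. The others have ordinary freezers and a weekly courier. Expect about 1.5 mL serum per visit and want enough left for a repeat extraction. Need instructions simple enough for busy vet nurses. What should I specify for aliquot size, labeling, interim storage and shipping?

Specify three 0.5 mL aliquots per visit in RNase-free screw-cap cryovials, frozen at −20 °C and shipped weekly on dry ice to the −80. Each covers a typical 200 µL extraction with room to spare, leaving one for a repeat and one in reserve. If serum is short, fill the tubes in order.

Supply visit kits with preprinted freezer-grade labels showing site, dog ID, visit and aliquot letter, plus a barcode. Nurses then only record draw, spin and freezing times and serum color, since hemolysis distorts miRNA profiles.

The instruction card can read: "Let blood clot upright for 30 to 60 minutes. Spin at 1,500 to 2,000 g for 10 minutes. Transfer serum without touching the cells. Freeze within two hours of collection, at the back of the freezer."

A week or two at −20 °C is generally fine. Avoid frost-free freezers and fridge iceboxes, and give each clinic a temperature logger. Have the −80 site also hold its samples at −20 °C until courier day, so storage doesn't differ by clinic.

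Ship early in the week in a vented insulated box with absorbent secondary packaging and about 5 kg of dry ice. Confirm that the courier accepts dry ice, and otherwise use a validated −20 °C shipper. Log any thawing on arrival, and store reserve aliquots in separate boxes.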